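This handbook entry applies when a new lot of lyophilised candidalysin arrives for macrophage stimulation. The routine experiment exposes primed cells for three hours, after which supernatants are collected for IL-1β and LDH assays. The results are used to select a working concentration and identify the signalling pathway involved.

1. Add 302 µL of neat DMSO per mg of net peptide, making 1 mM. Water leaves mostly microparticles, which mask activity and can themselves elicit IL-1β through NLRP3.
2. Centre the titration at or under 1 µM, since dissolved peptide acts at about a tenth of the aqueous dose. Keep all wells at 1% DMSO to control for solvent.
3. Examine dilutions against vehicle at 200× before naming a pathway, because particles make NLRP3 dependence ambiguous.
4. Check inhibitor sensitivity with both solvents yourself, as outcomes vary among laboratories.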